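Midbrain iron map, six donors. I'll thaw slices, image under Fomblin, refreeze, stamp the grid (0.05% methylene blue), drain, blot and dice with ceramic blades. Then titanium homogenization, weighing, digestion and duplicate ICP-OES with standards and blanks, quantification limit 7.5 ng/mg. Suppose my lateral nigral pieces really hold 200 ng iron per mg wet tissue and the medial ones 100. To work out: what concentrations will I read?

I start from what ICP-OES detects, which is light emitted by iron atoms and ions in the plasma. After complete digestion, iron from ferritin, neuromelanin and haem all counts alike. Tissue salts or acid could alter the emission, but in a diluted digest with acid-matched standards I'd expect roughly a few percent, and iron has several usable lines for checking overlap. Without iron in the tissue, I should see a blank-level signal, and without a gradient, lateral and medial pieces should read alike.

Could preparation add enough iron to matter? A 10 mg medial piece, for example, holds 1,000 ng, so even a 10% error needs 100 ng of contamination. Neither Fomblin nor methylene blue contains iron as a constituent, and a trace of dilute dye would carry negligible impurity. Ceramic blades and titanium homogenization avoid steel, the obvious source. I can't see a plausible contribution of that size.

Loss and weighing deserve a thought too. Freezing and thawing release fluid that can carry some soluble iron, while water loss concentrates what remains and leftover Fomblin adds iron-free weight. But most nigral iron is held in ferritin and neuromelanin, Fomblin does not extract water-soluble material, and the slices never soak in an aqueous bath. With draining and blotting, I'd roughly expect net shifts of several percent, perhaps ten, mostly shared by both regions. Erasing the contrast would take a selective loss of half the lateral iron.

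I therefore expect to read about 200 ng/mg wet tissue laterally and 100 ng/mg medially, roughly within 10%, with the twofold difference preserved. Those values are about 27 and 13 times my quantification limit, so the procedure should measure both comfortably.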